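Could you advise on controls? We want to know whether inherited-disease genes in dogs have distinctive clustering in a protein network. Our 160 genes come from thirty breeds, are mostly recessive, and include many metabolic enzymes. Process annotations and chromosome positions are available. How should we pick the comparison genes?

Your list favours one kind of gene, and a score can single out a group through such a side trait. Memory tests do this when rejecting a lookalike picture counts as discernment, although forgetting the original earns the same mark.

In humans, metabolism is sparsely wired, so I suspect your enzymes will lower clustering and make a functional feature look like a disease signature.

Disease genes gather in functions with their own topology, which systematic screens and degree matching don't correct. Use non-disease sets matched across several dozen broad process terms. As annotations overlap, begin with 160 random annotated genes and keep swapping, retaining changes that reduce the summed squared error in term counts. Generate 1,000 sets, then check whether the difference from unmatched controls also holds against these.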